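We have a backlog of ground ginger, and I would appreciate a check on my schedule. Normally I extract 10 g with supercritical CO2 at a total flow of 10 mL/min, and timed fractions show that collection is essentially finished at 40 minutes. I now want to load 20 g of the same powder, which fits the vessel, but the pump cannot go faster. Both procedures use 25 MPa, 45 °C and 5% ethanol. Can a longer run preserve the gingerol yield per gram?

Yes, schedule 80 minutes. Your usual run supplies 10 × 40 / 10 = 40 mL/g, and twice the charge needs twice the time to receive that amount. A separate plateau would need estimating if you were weakening the fluid, for example by reducing its ethanol percentage, because time then sometimes fails to restore yield. Your pressure, temperature and composition are identical, so ordinary solvent-to-feed scaling is appropriate. Pack the deeper bed evenly to avoid channeling, assay the first batch as you normally would, and work through the backlog.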